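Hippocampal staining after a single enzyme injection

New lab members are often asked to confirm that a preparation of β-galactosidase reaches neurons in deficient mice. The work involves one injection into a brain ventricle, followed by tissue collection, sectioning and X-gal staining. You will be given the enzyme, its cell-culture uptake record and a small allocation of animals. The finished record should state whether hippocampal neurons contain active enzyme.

1. Schedule the main harvest for 48 hours after dosing, and no sooner. Fast uptake in culture makes an overnight wait seem sufficient, but first-day brains stain chiefly around vessels and can give a false negative for neurons.

2. Assign spare animals to day three or four. This is a precaution, since the timing is only loosely established. Pilot several days if you change the enzyme, species or route.

3. Calculate the surviving activity as 2^(−t/H), for elapsed time t and intracellular half-life H. The nine-day fibroblast half-life suggests that two days costs only about a seventh, although neurons may differ.

4. Record vessels and neuronal layers such as CA3 separately, so that vascular color is not credited to neurons. Include wild-type tissue for the expected pattern and untreated knockouts for background.

5. When only vessels are blue, collect later before changing the dose or recording a failure. Neuronal activity may still be building.

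6. Blot reserved tissue. Enzyme that is mostly about 20 kDa lighter than the precursor indicates lysosomal cleavage, though in unidentified cells.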